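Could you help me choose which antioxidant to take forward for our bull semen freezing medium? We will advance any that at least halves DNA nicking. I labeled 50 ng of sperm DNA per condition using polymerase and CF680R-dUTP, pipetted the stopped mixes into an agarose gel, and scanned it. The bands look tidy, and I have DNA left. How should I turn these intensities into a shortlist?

Relabel the leftover DNA before rejecting anything. CF680R-dUTP contains fluorescent impurities that comigrate with genomic DNA, so even tidy bands read high, and an additive that truly halves nicking could miss your cutoff. Spin every stopped reaction through a P30 gel-filtration column before loading. Process full-dye controls without DNA and without polymerase identically, and repurify unless both are almost blank. Subtract the no-polymerase signal, divide by the DNA recovered in each band, and shortlist additives giving at most half the value for medium alone.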